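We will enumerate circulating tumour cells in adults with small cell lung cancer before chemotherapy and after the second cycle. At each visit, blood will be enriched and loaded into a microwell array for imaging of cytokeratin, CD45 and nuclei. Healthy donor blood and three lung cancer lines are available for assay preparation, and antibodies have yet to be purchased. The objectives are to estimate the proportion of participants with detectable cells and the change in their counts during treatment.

A cell enters the dataset only if it survives enrichment, settles in a well and fluoresces above the cutoff. Small cell tumours often make little cytokeratin, so the last condition can dominate. A pool of directly conjugated pan-cytokeratin antibodies may register only about a tenth of these cells, since wide isoform recognition cannot compensate for scarce protein. Participants could then be wrongly classed as negative.

Detection will therefore be indirect, with multiple fluorescent secondaries accumulating on each primary. We will purchase mouse IgG1 primaries, a secondary restricted to IgG1, and CD45 clone 5B1, which is IgG2a. HI30, J33 and general anti-mouse secondaries are excluded because they would make leukocytes appear cytokeratin-positive.

Immobilised cells will be fixed, permeabilised and stained at room temperature. The diluent will be PBS supplemented with 1% BSA, 0.05% Tween 20 and Fc receptor block. A 30-minute incubation with unlabelled CK3-6H5, AE1 and AE3, provisionally at 5 µg/mL, will precede a 20-minute incubation with Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, 5B1-PE at approximately 1:11 and DAPI at 0.5 µg/mL. Three washes will follow each incubation. Imaged objects will qualify if they are nucleated, cytokeratin-positive and CD45-negative.

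Before enrolment, concentrations, exposures and cutoffs will be locked using the lowest-expressing line, unspiked donor cells and a control omitting the cytokeratin primaries. Each line will be spiked in replicate at about 10, 100 and 1,000 cells. Linearity and recovery (100 × detected / spiked) will be reported by line, so that a bright line cannot mask a failing one. Poor recovery will trigger pre-stain counts and paired direct and indirect staining to locate the shortfall.

Patient counts will be interpreted as incomplete, because processing loses cells and those without cytokeratin remain unseen. The protocol has limited support beyond cultured lines, and spike recovery may not match recovery in participants.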